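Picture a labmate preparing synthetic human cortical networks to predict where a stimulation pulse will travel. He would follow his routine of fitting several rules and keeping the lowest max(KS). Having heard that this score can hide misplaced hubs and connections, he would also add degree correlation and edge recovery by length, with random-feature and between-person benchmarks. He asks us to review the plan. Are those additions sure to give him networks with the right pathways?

No. They expose misplaced wiring, but they do not repair it. Well-scoring human cortical models can misplace hubs and omit over nine tenths of long edges within a hemisphere, and his predictions depend on those routes. He should compute Spearman degree correlation, plus recovered and false edge fractions below 30, at 30–90 and above 90 mm, and compare them with smoothed random-feature models and pairs of real people. He should plan to simulate stimulation on the measured connectomes, admitting a synthetic network only when its placement approaches the agreement between people.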